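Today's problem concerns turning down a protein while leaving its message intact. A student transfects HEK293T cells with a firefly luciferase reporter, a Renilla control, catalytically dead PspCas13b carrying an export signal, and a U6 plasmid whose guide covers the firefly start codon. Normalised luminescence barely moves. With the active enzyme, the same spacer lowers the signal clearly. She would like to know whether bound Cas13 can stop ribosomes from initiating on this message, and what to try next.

Move that same spacer into a modified U1 cassette, and leave the protein alone. Translation happens in the cytoplasm, and her protein has been sent there, but guides made from U6 stay mostly in the nucleus. This holds even for Cas13b, which people routinely pair with U6. U1 transcripts are capped and exported, so the guide arrives where it is needed.

Why did cleavage work, then? Think about the two jobs. A message needs cutting only once, whereas a blocker has to stay on it. A guide supply that supports cleavage can give partial repression or none.

Let us build the cassette in order. First comes the human U1 promoter, about 400 base pairs. Second, make the first transcribed base adenosine, because guanosine works less well and pyrimidines scatter the start site. Third, replace the entire snRNA body with a 30-nucleotide spacer followed by the direct repeat. Do not keep stem-loop 4 or the Sm site. The Sm site would bring your guide straight back into the nucleus. Fourth, retain the native downstream region, about ten nucleotides. Fifth, finish with the U1 3′ box, which directs end processing, so you need no polymerase III terminator or polyadenylation signal. A few extra nucleotides on the guide's tail appear harmless.

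Now for the test. Make sure the protein has no nuclear localisation signal. Confirm the new construct with active Cas13, then switch to the dead enzyme. Run U1 and U6 with identical spacers, normalising each to its own non-targeting control. Measure the mRNA too, since a translation block should lower light output without a matching loss of message. If you check guide location by FISH, co-express Cas13, because unbound U1 guides seem unstable.

Expect stronger repression, though not necessarily silence. Support comes mainly from transiently transfected reporters in human cells, and for blocking only from PspCas13b, so her own comparison must establish the size of the effect.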